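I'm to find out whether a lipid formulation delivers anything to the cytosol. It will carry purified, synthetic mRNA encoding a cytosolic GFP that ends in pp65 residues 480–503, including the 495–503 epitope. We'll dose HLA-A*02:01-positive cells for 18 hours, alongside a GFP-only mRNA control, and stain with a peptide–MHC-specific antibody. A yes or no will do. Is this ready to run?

The obvious worry is an HLA mismatch, but these cells have the allele that presents this epitope.

What gives me pause is inferring entry from a surface signal. Whenever material left outside can give the same reading, it gets credited to the inside, as when host RNA that merely purifies alongside virus shells is called their cargo. An antibody fusion ending at 503 does mislead in this way. Its epitope has a finished C-terminus and loads MHC-I straight from the medium, so it needs native sequence out to about 516 to report delivery honestly.

But that shortcut requires epitope-bearing protein outside the cells, and I'm adding none. RNA can't load MHC-I. Every copy of my fusion must be made by a ribosome, so even protein spilled by a dying cell would mean that mRNA had reached a cytosol.

I'll keep the construct ending at 503, run it as written, and read staining above the control as delivery.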